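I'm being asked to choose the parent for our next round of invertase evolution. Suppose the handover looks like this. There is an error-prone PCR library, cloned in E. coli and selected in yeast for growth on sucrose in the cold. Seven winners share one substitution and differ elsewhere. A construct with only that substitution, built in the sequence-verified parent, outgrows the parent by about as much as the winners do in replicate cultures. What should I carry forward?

If recurrence were my only evidence, I'd hesitate, since a change that is already common in the unselected library can appear in every winner while doing almost nothing. But here I also have the single mutant, in a verified parent, and it reproduces the improvement. That comparison measures the substitution's own effect, which holds however common it was before selection. Learning its starting frequency wouldn't alter my choice. I'll credit the substitution with the better cold growth and use the single mutant as the parent for the next round.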